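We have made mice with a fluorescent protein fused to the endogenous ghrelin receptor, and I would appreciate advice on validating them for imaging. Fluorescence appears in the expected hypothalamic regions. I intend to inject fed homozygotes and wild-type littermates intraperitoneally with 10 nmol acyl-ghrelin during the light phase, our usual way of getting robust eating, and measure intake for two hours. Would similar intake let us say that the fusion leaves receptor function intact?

Similar intake would show that the fusion can signal, but it could conceal a substantial loss of sensitivity. With enough ghrelin, an impaired receptor may drive as much eating as a normal one while responding poorly to the amounts the mouse secretes.

Keep acyl-ghrelin, since it is the animal's own agonist. Step down from your usual dose in threefold intervals in wild-type mice until you find the lowest that consistently increases eating. I cannot give you a trustworthy number without that pilot. Then run both genotypes with saline, that dose and a fivefold larger one, keeping the time of day and feeding state constant.

Adjust for each mouse's baseline intake and test the genotype-by-dose interaction. A significant response in just one genotype is insufficient.

If tagged mice fall behind only at the lower dose, they are less sensitive. If they respond to neither, try a potent synthetic agonist and check that the fusion reaches the cell surface. Should both genotypes eat maximally at both doses, step down again before calling the tag harmless.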